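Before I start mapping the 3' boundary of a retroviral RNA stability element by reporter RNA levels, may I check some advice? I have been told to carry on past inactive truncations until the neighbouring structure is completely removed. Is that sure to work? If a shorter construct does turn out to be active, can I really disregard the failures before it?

Yes, a reproducibly active shorter construct shows that the RNA it lacks is unnecessary at that site. You can move the boundary inward without explaining the earlier failures.

And yes, recovery does happen. In a retroviral element that protects RNA from nonsense-mediated decay in chicken cells, a run of 3' truncations lowers RNA levels, and removing the whole flanking hairpin brings them back to about normal. Quitting during that run wrongly marks over a hundred nucleotides as required. Nobody can promise the same pattern in a different element, so let your constructs decide.

Predict the fold and choose two or three endpoints beyond your inactive truncation, one of them clearing the entire adjacent structure. Assay replicates with the untrimmed element and a no-element reporter. Should all remain inactive, hold the boundary at your last active construct, and try a same-length scrambled replacement before attributing the loss to sequence.

Even a sound core can fail when relocated. Use your shortest active version where you mapped it, and start with the flanked element anywhere else.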